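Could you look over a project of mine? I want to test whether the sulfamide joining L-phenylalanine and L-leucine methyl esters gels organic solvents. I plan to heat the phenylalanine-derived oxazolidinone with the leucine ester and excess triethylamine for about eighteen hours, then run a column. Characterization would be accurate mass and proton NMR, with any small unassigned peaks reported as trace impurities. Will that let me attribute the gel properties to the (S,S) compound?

You need one more measurement to make that claim. The oxazolidinone route can give diastereomer mixtures with aspartate–glutamate and glutamate–glutamate sulfamides. That outcome needn't carry over to your pair, but with two stereocentres it is a risk to check. An epimer would have your exact mass, and its signals could be the ones you plan to call impurities.

1. Confirm the enantiopurity of both esters.
2. Make a reference using D-leucine methyl ester.
3. Run NMR or HPLC on crude and purified product, then spike with the reference. See whether the two isomers resolve and whether any minor peak grows. If they overlap, change the analytical conditions.
4. Compare the ratio early and late in the heating, and after deprotection if you later make the acid. Prolonged hot base is a possible cause, as are the starting materials and other steps. A rise locates the trouble, while a constant fraction sends you further back.

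If enantiopure esters give a mixture, try the sulfamoyl chloride route first. Use the whole aspartate–glutamate procedure as your starting point, because its reagent and leaving group differ as well as its base exposure.

5. Reflux the first ester hydrochloride (25.32 mmol) with sulfuryl chloride (84.40 mmol) in acetonitrile (13 mL) for 24 hours with no base, and isolate the crude chloride.
6. Combine this (4.00 mmol) with the second hydrochloride (4.39 mmol) in dichloromethane (30 mL). Cool in ice, add triethylamine (5.38 mmol), stir for 30 minutes at room temperature, wash and chromatograph.
7. Your gelator is the ester, so stop there. For the acid, the model procedure treats ester (1.26 mmol) in THF (10 mL) with 1 M methanolic LiOH (10.0 mL) at room temperature.
8. Confirm the product's identity and repeat the spiked measurement.

If your original route gives just one diastereomer by a resolving method, keep it and start the gel tests.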